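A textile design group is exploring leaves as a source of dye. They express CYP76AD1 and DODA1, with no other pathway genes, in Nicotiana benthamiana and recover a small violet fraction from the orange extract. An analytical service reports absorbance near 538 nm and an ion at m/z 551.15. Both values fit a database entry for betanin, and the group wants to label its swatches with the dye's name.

1. Why does the usual database match fall short? Betanin and gomphrenin I have identical masses and similar absorbance, so either would fit.

2. Which dye should the group expect? Gomphrenin I is likelier, probably because, with no glucosyltransferase supplied, a leaf enzyme glucosylates betanidin at position 6 instead of 5. The evidence is thin and applies only to this host.

3. How can they decide? They should resolve both standards on a C18 column, compare retention times, and spike each separately into their fraction. The matching standard enlarges the peak without splitting it.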